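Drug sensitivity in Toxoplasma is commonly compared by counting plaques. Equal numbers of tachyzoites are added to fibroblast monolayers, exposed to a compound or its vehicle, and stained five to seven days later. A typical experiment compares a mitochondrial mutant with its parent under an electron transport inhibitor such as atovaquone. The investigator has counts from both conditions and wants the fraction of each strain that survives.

A plaque requires both survival and growth. Parasites with defective mitochondrial DNA repair may remain alive under atovaquone but multiply so slowly that their wells look empty after a week. The remedy is longer incubation. Shortening exposure changes the question to one of recovery after washout.

About 500 tachyzoites per well are allowed to invade for 4–5 hours. The medium is then replaced with drug or vehicle, which remains until fixation. Scoring plates stay undisturbed while spares are inspected on days 5 and 7 for healthy vacuoles, the sign of survivors. Separate vehicle plates are fixed while countable, one treated set is fixed on day 5, and the main treated plates are fixed together near day 12. After methanol and crystal violet, plaques of all sizes are counted. Percent survival equals 100 × treated plaques / vehicle plaques and is reported with both fixation times.

Plentiful early plaques suggest resistance, and exclusively late ones suggest tolerance. Because the timing derives from a single lineage, spare plates should confirm it for each new strain or drug.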